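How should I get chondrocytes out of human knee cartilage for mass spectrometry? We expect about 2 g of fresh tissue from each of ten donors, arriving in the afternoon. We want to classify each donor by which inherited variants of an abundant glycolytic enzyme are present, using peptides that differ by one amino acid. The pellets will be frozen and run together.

Best answer: Freeing cells from dense tissue gives them hours in strange surroundings, and living cells react to the very procedure that makes them measurable. Just sealing a recording pipette onto a cultured neuron, for instance, leaves some of its neighbours more excitable for minutes.

Chondrocytes react to digestion by changing the amounts of many proteins. If you wanted their levels in the joint, you would fix the cartilage first, in 0.1% paraformaldehyde for 2 hours at 4°C, since speed and inhibitors don't halt the response.

But you are reading inherited sequence. Your cells may well make more or less of the enzyme overnight, yet they can't exchange one allele for another. Use ordinary unfixed tissue, with an hour in 0.1% pronase and a night in 0.1% collagenase at 37°C, then strain, wash and freeze.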